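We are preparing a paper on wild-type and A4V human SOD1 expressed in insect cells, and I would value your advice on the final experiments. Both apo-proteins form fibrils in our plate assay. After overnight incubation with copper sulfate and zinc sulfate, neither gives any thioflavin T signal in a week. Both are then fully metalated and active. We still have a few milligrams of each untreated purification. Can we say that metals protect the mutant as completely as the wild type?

You cannot say so yet, because both proteins went through a treatment that can change more than their metals. Added copper can oxidize free cysteines beyond repair by reductants, and metal analysis and activity will miss it. SOD1 treated this way can show no aggregation under conditions that fibrillate the cell-loaded enzyme, which could hide a real difference between your variants.

First, measure copper and zinc in the untreated purifications. These are your most valuable controls, though they will probably be short of copper.

Second, compare reactive cysteines across all six preparations. Mix protein at 0.5 mg/ml with 3 mM of 5 kDa maleimide-PEG, dissolved just before use, in 1% SDS at pH 7. After three hours at 37 °C, run SDS-PAGE. Every attached PEG moves the chain higher. Buried sites can react poorly, so each untreated protein sets its own benchmark. Include a variant lacking free cysteines, which should not shift.

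Third, wherever thiols are missing, obtain intact masses and look for oxygen additions of 32 or 48 Da. Check whether labeling recovers after you reduce the sample and remove the reductant.

Fourth, challenge the untreated and remetalated proteins together. Use 0.1 M TCEP at pH 7, or 1 M guanidine at pH 3, with shaking and a Teflon bead at 37 °C. Lags usually run about 10 to 35 hours. Plain neutral buffer tells you little, because untreated SOD1 with its disulfide intact generally resists aggregation there. Also demetalate the remetalated samples and see whether fibrils return.

Finally, decide for each variant. Preserved thiols and reversible inhibition justify crediting the metals. Failing that, publish untreated versus apo-protein with measured occupancies. Oxidation is only correlated with the block, and extra copper may contribute.

Meanwhile, your draft should report no fluorescence rise over seven days and say that binding and chemical modification remain undistinguished.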